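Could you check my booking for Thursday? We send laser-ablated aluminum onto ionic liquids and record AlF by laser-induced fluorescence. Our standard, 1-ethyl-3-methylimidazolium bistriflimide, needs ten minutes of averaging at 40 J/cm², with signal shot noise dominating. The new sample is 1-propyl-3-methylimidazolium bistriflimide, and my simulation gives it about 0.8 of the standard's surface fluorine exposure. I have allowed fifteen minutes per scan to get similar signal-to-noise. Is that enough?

Yes, that is a sensible allowance. Estimates from exposure can be wrong by more than tenfold when the anion changes, as when triflate replaces bistriflimide, probably because the chemistry with aluminum differs. Both your liquids are bistriflimides, so your standard already supplies the measured response for that anion. Go ahead and scale from it.

Under signal shot noise, the required time is the reference time divided by the expected signal ratio. Ten minutes divided by 0.8 is 12.5 minutes, which fits your booking. Lengthening the alkyl chain tends to lower yield less than it lowers exposure, probably because fast projectiles penetrate the alkyl layer, so your estimate should be slightly cautious.

On Thursday, alternate the sample with the standard and hold both at 40 J/cm². Integrate each signal over the same range of ablation–probe delays, stopping before AlF scattered from the walls returns. Divide the sample integral by the standard integral and report that as the relative yield. You do not need a separate pilot session.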